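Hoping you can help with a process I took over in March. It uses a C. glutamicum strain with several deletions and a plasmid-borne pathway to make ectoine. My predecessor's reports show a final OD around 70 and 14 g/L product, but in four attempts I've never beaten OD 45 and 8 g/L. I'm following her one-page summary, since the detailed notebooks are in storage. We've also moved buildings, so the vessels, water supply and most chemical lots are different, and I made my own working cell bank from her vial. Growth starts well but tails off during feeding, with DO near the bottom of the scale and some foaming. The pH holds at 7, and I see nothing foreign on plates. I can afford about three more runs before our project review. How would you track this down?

My best bet is that the new vessels transfer less oxygen, so her feed rate now outruns the supply. That fits a good start followed by low DO during feeding, and heavy antifoam use would make it worse.

Before spending a run, assay any saved supernatants for glucose, lactate, succinate, acetate, ammonium and phosphate. Check the DO probe's zero, compare impellers and spargers with hers, and ask her or retrieve the notebooks to learn whether she used oxygen or overpressure. These are the causes I would consider, in order:

- Oxygen limitation would show as organic acids and high base use once DO falls. More stirring, oxygen enrichment or slower feeding should fix it.
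- A nutrient may be running out because of different water, new lots or a supplement missing from the summary. Test old against new materials in flasks, and spike late culture samples separately with trace metals, magnesium, phosphate and biotin. Check the base too, since using NaOH where she used ammonia would cut the nitrogen supply. If ldh is among the deletions and your medium lacks urea, ask whether she included it, since 5 g/L can help such strains grow at low oxygen.
- Your bank may have lost productivity, though that explains low biomass poorly, and your product per OD is close to hers (0.18 versus 0.20). Compare it with her vial in flasks, plate with and without antibiotic, and rebank if they differ.

In run one, change only the oxygen supply. Hold DO at 30% using the stirrer, then air up to about 1.5 vvm, then oxygen. Without oxygen, slow the feed to hold DO and run longer. Dose antifoam sparingly and keep the exhaust filter dry. If growth still stalls, add the suspect nutrients one at a time, an hour or so apart, and watch for a rise in respiration.

Use run two to correct whatever that reveals. If nothing is clear, combine good aeration with her original vial, fresh stocks and purified water. Keep run three for an exact repeat of the best condition, so you have a reproduced result for the review.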